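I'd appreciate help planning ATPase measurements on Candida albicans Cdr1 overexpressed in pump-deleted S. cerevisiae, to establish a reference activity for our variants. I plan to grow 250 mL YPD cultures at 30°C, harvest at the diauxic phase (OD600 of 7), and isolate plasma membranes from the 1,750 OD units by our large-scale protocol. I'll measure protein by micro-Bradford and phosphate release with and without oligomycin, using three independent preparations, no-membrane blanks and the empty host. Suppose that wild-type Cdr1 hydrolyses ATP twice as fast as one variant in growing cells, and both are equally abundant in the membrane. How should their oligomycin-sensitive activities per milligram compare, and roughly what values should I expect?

Suppose the reference value proves wrong even though the blanks are low, the empty host has little oligomycin-sensitive activity and all three preparations agree. Those controls establish that the signal comes reproducibly from Cdr1. They cannot show whether the membranes retain the activity present in growing cells, because every preparation shares the same harvest and isolation.

The harvest is the leading suspect. At the diauxic shift, glucose is running out, expression from the PDR5 promoter commonly used in these hosts declines, and transporter turnover and phosphorylation change. Lengthy bulk breakage and fractionation add opportunities for warming, proteolysis and inactivation. A loss of 10 to 20% would matter little, but a roughly twofold or threefold shortfall is plausible here and would be as large as the difference under study. Equal band intensities would not reveal inactive protein.

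The second question is whether that loss distorts the comparison. A shared fractional loss cancels in the ratio. The variant would have to be appreciably less stable, or differently regulated or inhibited by oligomycin, to shift it. That is possible, but equal membrane abundance gives no reason to expect it.

Wild type should therefore still show about twice the variant's activity, while both absolute values will probably underestimate those from growing cells. As rough estimates, the planned preparation might give around 100 nmol phosphate per minute per milligram for wild type and 50 for the variant, against perhaps 200 to 400 and 100 to 200 from rapidly prepared exponential-phase membranes. The actual shortfall needs measuring. Before fixing a reference, harvest wild type at an OD600 of about 1 to 3, prepare membranes quickly at small scale, cold and with protease inhibitors, and compare them directly with the bulk preparation. If activity is higher as expected, use that procedure for every variant.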